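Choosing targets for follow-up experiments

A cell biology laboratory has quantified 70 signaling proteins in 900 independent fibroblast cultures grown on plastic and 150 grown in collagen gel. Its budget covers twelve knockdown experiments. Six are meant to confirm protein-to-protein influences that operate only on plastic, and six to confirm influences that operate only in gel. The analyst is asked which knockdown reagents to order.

Build a separate ranking for each half of the order, resampling the plastic cultures differently for each. The reagents will be only as useful as these rankings.

For plastic-only influences, fit causal networks to bootstrap samples of 900 and 150 cultures respectively. With f denoting the fraction of fits containing an edge, score f(plastic, bootstrap) − f(gel, bootstrap). Equalizing the groups here usually discards more real signal than it removes bias.

For gel-only influences, fit further networks to repeated draws of 150 plastic cultures, taken without replacement. Score f(gel, bootstrap) − f(plastic, subsample). This tends to reduce the subtracted term while preserving power in gel, and generally maintains or improves AUROC.

With only six places per list, precision matters. Simulate comparable networks and check whether full-size bootstrapping gives the gel list better precision-recall performance. Evaluate oriented edges, since each knockdown must target the upstream protein, and then order from the top of each list.

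Simply comparing two fitted graphs would waste reagents on weak shared influences detectable only on plastic. Even the resampled ranking can retain some.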